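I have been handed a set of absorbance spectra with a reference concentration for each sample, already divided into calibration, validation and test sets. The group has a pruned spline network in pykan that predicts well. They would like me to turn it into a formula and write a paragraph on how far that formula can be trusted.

My instinct is one extraction per seed, but that would confuse seed effects with variation in the extraction itself. Picking a function for each edge seems sensitive to floating-point noise, so even a reproducible network can give a good formula today and rubbish tomorrow.

I therefore need about ten seeds, plus six or so identical reruns of at least three, including the worst and my intended choice. One steady seed says little about another. I'll rerun in both shared and fresh processes, check that the network repeats, and save each formula at once, since I may never get it back.

Each extraction should follow a full calibration pass, because pykan uses cached activations, and end with about 200 joint refitting steps without the sparsity penalty.

On validation samples I'll record accuracy, length and fidelity, 1 − Σ(formula − network)²/Σ(network − mean network prediction)². Below roughly 0.5 counts as failure, though that cutoff has little evidence behind it. I'll choose before testing, and my paragraph will give failures and spread within and between seeds separately.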